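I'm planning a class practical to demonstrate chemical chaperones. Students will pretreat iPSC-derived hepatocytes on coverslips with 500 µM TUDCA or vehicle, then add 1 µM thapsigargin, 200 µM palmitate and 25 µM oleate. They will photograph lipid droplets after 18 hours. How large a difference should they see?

**Best answer:** Consider how hard you are pushing the response you hope to reverse. When a heavy background stimulus produces much of an effect, removing an additional stimulus changes the picture only modestly.

Your background is the fat load. Even cancelling thapsigargin's whole contribution would leave more than half the lipid. In practice TUDCA does worse than that, possibly because it is overwhelmed, and your students would probably decide that chaperones do nothing.

Expect essentially no difference at 200 µM palmitate, which can hide the rescue seen at 0–50 µM. Pilot 0, 50, 100 and 200 µM, keeping the oleate because thapsigargin alone makes little lipid. At each load, compare fatty acids alone with fatty acids plus thapsigargin, both with and without TUDCA. Choose the lowest load where thapsigargin clearly adds lipid, confirm rescue there, and give the class all four conditions.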